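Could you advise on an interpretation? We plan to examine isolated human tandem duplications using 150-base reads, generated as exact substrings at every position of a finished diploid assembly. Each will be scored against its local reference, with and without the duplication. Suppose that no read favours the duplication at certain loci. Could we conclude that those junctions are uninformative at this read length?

You would be arguing from missing reads, which is risky whenever a method recovers some sequences poorly. A microRNA panel, for example, can overlook the dominant microRNA of induced neurons, and nobody knows why. With real Illumina data, about three quarters of unsupported duplications have distinctive junctions, probably badly sequenced, so one must measure both distinctiveness and error-free coverage.

That problem needs a step at which reads can be lost or corrupted, however. Yours are exact substrings from every position, so each junction window is present, correct and scored at the right locus. If none favours the duplication, none distinguishes it under your scoring. Go ahead and report those junctions as uninformative for 150-base reads.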